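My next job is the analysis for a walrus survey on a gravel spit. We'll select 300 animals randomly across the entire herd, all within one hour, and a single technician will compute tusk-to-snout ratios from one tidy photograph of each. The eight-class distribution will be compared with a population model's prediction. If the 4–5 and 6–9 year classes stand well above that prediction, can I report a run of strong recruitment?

Disagreement between scorers is the usual complaint about photographic ageing, but we'll have only one scorer.

Perfect consistency wouldn't help, though, if the images themselves understate what is measured. Flattening a scene discards whatever part of a length points along the line of sight. When such lengths are sorted into ordered bins, the top bin can only lose members, and those beneath inherit them.

So females of ten and over, caught with their tusks slightly tipped, would land in my middle classes. Two-year-olds seem hardly affected, and I could get a central bulge from a perfectly ordinary herd. I couldn't call that recruitment.

The trouble is that a tidy photograph often foreshortens the tusk without showing any sign of it. I'll request bursts or video covering 40 seconds either way from the selection frame, and have the technician compare views of every animal and measure the most perpendicular. A subsample scored from the first acceptable view too should indicate how much of any bulge comes from pose. Should single photographs be all I get, I'll present 0–2, 3–5 and 6+ years, and write that the ages probably run low and that any middle peak may include older animals.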